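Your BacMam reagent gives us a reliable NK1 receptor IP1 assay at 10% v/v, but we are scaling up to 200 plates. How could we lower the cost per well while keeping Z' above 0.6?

I would titrate the virus down with an expression enhancer, then transduce in bulk and freeze assay-ready cells. NK1 couples strongly to Gq, so 2 to 5% v/v may well be enough, although that needs confirming in your cells.

1. Test 0.5, 1, 2.5, 5 and 10% virus with 0, 2 and 5 mM sodium butyrate, assaying at 24 and 48 h. Butyrate often boosts expression but can be toxic, so check viability. Record the dose as virus per cell, because percent volume won't transfer between vessels.

2. Titrate cell number at the best two doses, for example 2,500 to 15,000 per well in 384-well plates. Fewer cells means less virus. Extending stimulation from 60 to 90 or 120 minutes in LiCl can recover signal, provided it stays within the IP1 standard curve.

3. Move to low-volume 384-well plates if you haven't already, or 1536 if your dispensers allow. Detection reagents may cost more than the virus, and scaling all volumes together is safer than diluting the antibodies.

4. Transduce one large batch, harvest at about 24 h, and freeze single-day aliquots. This cuts waste and daily variation. Compare thawed and fresh cells on a small batch first, allowing overnight recovery if the window shrinks.

5. Validate on three separate days with full plates of high and low controls, using your final DMSO concentration and automation. Aim for Z' near 0.7 to leave a margin. For an antagonist screen, measure it at the substance P EC80, redetermined because lower expression can shift potency, and check a reference such as aprepitant.

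If Z' slips, look at dispensing and edge effects when scatter has grown, and go up one virus dose when the window has narrowed. Reserve a single virus lot with about 20% extra, stored dark at 4 °C, and ask for bulk pricing. If NK1 screening will recur, a stable line could be cheaper, but allow two to three months.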